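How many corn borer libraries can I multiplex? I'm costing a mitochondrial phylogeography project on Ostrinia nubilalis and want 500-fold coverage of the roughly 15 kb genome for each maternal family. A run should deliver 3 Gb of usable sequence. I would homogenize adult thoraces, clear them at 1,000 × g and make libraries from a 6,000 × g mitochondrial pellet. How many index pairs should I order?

You can fit about 80, provided you change the fraction you sequence. The number depends on the mitochondrial share of your reads, and in this species the pellet you describe is full of nuclear DNA.

After your 6,000 × g step, draw off the supernatant and spin it for 10 minutes at 13,000 × g and 4 °C. Extract that pellet instead. Its ratio of mitochondrial to nuclear DNA is higher by a factor of hundreds, and you can budget on roughly a quarter of the reads being on target.

The calculation is libraries = usable bases × mitochondrial fraction ÷ (genome length × depth).

Each family needs 15,000 × 500 = 7.5 Mb of mitochondrial sequence. At a fraction of 0.25, your run supplies 750 Mb, which covers 100 libraries. Unenriched DNA, at less than one percent, would support fewer than four.

Leave about a fifth of the capacity spare for uneven pooling. Order 80 index pairs and use them on libraries from the 13,000 × g pellets.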